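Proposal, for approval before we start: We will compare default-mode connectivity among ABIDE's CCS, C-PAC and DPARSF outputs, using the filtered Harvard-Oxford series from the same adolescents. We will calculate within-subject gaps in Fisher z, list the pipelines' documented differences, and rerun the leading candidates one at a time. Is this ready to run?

Review: This design uses processing done elsewhere, and treats a shared label as a shared operation. That goes wrong when one provider's step never took effect, because the omission is then mistaken for a consequence of some documented choice. ABIDE has such a case: its "filtered" NIAK series equal the unfiltered ones, so comparisons with NIAK mix pipeline with filtering until the processing is matched.

For that to affect you, one of your arms would have to lack its filter. But you use only CCS, C-PAC and DPARSF, and all three really are band-passed in this release. Go ahead with the filtered downloads. Keep the atlas fixed, compute the paired gaps, and vary motion regression, registration and your other candidates individually, as proposed.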